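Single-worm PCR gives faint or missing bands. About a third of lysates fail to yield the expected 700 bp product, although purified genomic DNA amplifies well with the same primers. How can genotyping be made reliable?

The likeliest problem is incomplete lysis or a worm that never reached the buffer, since the primers work on clean DNA. Start with fresh proteinase K, and check every tube under the dissecting microscope to see that the worm is in the liquid.

Pick one young adult into 5 µl of lysis buffer containing 10 mM Tris pH 8.3, 50 mM KCl, 2.5 mM magnesium chloride, 0.45% NP-40 and 0.45% Tween 20, with proteinase K added that day to 0.1 to 0.2 mg/ml. Let the worm crawl on bare agar first, because carried-over bacteria can inhibit PCR. Picking into a drop in the cap makes the transfer easy to see. Spin down, freeze at −80 °C for at least 10 minutes to help crack the cuticle, then incubate at 60 °C for an hour and 95 °C for 15 minutes with the heated lid on. Don't shorten that last step, since surviving proteinase K digests the polymerase.

Mix the lysate and use 1 to 2 µl in a 25 µl reaction. Run 35 cycles at your usual annealing temperature, with a 45 to 60 second extension for Taq. Use lysates the same day or freeze them, and include a known worm and a no-template control.

If failures continue, retest a few failed lysates neat, diluted fivefold, and spiked with a little purified DNA. Rescue by dilution, or failure of the spike, indicates inhibition, so use less lysate and pick more cleanly. If only the spiked reaction works, the lysate lacks template. Also try your purified DNA at about 50 pg, roughly what a portion of one worm supplies. If that fails, the PCR itself is marginal, and you need an annealing gradient, a hot-start polymerase or primers for a shorter product.

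Let each worm lay eggs on its own plate before lysis, so you can fall back on 10 to 20 pooled progeny. Never call a genotype from a missing band alone.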